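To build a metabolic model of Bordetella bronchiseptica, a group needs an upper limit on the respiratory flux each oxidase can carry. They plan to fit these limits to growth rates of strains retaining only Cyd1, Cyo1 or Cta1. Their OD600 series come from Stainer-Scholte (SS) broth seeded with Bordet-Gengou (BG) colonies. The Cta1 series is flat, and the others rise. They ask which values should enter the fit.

The fitted limits inherit any error in the rates, so begin with how a curve arises. Before saturation, a simple description is

N(t) = N₀[(1 − f) + f exp(μt)],

where f is the fraction of cells that start growing and μ is their growth rate. A flat line follows from either μ = 0 or f near zero. The model needs μ, but starting can depend on the previous medium.

Separating these possibilities requires changing the history while keeping the broth fixed. SS agar does this by introducing the nutrients before the liquid. Cta1-only cells taken through it grow at roughly the wild-type rate, so entering zero would wrongly disable a sufficient oxidase.

Restreak every strain, including wild type, from BG onto supplemented SS containing about 1.5% agar. Incubate at 37°C until pickable, raise at least three single-colony broth starters, and dilute to OD600 0.1. Use the exponential slope of ln(OD600), checked against viable counts, as μ.

This effect is known only qualitatively in one background, and the equation supplies no mechanism. Verify it with equal inocula from both agars, and sequence the recovered culture against its parent.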